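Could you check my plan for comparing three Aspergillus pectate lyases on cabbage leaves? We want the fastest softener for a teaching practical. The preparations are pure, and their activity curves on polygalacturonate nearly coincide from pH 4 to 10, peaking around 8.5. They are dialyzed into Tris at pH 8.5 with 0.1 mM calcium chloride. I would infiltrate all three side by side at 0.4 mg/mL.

Go ahead with the one buffer. A common buffer distorts a ranking when it sits near some enzymes' pH optima and far from others. Your curves match and your Tris is at their peak, so separate buffers would gain you nothing.

Infiltrate all three on several leaves, rotating their positions, and include the final dialysate and inactivated enzyme as controls. Inspect after about five hours, then daily for up to a week, recording softening apart from dry necrosis. If every enzyme patch collapses together, dilute equally and repeat. Choose the fastest, noting the pH used.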